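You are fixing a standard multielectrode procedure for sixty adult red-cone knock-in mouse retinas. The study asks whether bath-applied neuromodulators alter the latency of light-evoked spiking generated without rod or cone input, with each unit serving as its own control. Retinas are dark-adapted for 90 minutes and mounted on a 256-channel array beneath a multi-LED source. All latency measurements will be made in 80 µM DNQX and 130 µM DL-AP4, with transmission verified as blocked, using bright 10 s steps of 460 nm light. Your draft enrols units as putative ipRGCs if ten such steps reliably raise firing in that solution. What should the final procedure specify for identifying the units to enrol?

My enrolment rule relies on the drugs leaving only melanopsin to drive light responses. DNQX blocks AMPA and kainate receptors, while the L isomer in DL-AP4 silences the ON bipolar response. NMDA receptors remain available, but with both bipolar pathways interrupted at the first synapse, they should have no rod or cone signal to relay. Transmission is verified as blocked anyway.

The knock-in shifts cone sensitivity towards red, which makes silent substitution tempting with a multi-LED source. Yet that separates photoreceptor contributions in an intact circuit, and I am measuring nothing in that state. My 460 nm steps will excite and partly bleach rods and cones, but their output goes nowhere. The wavelength suits melanopsin, and ten bright seconds should recruit even fairly sluggish cells.

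Gap junctions do survive this solution, so an ipRGC could drive spikes in a coupled displaced amacrine cell that then passes my test. That would matter if I were claiming that every unit contains melanopsin. However, those spikes still arise without rod or cone input, which is what I am studying, and the label is only putative. Adding a gap junction blocker could itself alter excitability and latency, while removing responses that belong in the sample.

Repeated steps also adapt melanopsin, and demanding reliability may exclude the weakest cells. Still, I cannot measure a latency change without a repeatable response, and the screen uses the same stimulus and solution as the experiment. Differences between subtypes in starting latency are handled by comparing each unit with itself.

I will keep the draft: enrol units as putative ipRGCs when ten bright 10 s steps of 460 nm light reliably raise firing in 80 µM DNQX and 130 µM DL-AP4, with transmission verified as blocked. I am confident this identifies the population the study needs.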